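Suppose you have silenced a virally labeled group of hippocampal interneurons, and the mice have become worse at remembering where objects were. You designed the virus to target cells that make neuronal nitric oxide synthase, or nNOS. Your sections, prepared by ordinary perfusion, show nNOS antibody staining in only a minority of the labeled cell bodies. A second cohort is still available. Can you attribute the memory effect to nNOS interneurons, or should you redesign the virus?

That decision rests on the count, and the count depends on fixation. Ordinary 4% paraformaldehyde can make roughly half your positive cells look negative. Lower the concentration as well as the time: fix the next cohort briefly in 1%, with no 4% perfusion. The evidence is slim, so stain some 4% tissue alongside. Then divide double-positive somata by all labeled somata for each mouse. Expect pyramidal cells to stain too, and remember that you still miss cells positive only in their processes. Judge the virus after that comparison.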